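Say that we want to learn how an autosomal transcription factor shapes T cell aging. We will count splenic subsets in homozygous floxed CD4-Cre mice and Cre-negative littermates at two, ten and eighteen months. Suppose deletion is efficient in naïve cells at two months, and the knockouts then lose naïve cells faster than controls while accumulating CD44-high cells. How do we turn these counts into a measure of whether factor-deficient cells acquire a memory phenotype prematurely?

At every age, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, and genotype them by PCR for floxed and deleted alleles. The need for this follows from what a count contains.

A gate holds N = M + U cells, where M have lost the gene and U retain an intact copy. Surface staining measures only N. If mutants persist or compete poorly, U can grow while M shrinks, so a rising count can conceal mutant loss. The ratio U/N can differ by subset, lineage and age, and it can already be high in young CD44-high cells. The result from naïve cells at two months therefore cannot stand in for the other samples.

A fully deleted subset has M = N, and an undeleted one has M near zero. For anything between, qPCR is the first estimate to try.

1. Define ΔCt = Ct(floxed exon) − Ct(unaffected locus), which corrects for DNA input.

2. Define ΔΔCt = ΔCt(sample) − ΔCt(Cre-negative floxed cells), which compares the sample with cells retaining every allele.

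3. With product doubling each cycle, each halving of template adds one cycle. The retained allele fraction is thus r = 2^(−ΔΔCt).

4. Let a be the fraction of cells with two intact alleles and b the fraction with one. Then r = a + b/2, whereas U/N = a + b. It follows that U/N lies between r and min(2r, 1).

5. Subtract these cells. M lies between N × [1 − min(2r, 1)] and N × (1 − r).

Plot these bounds against age for all six subsets, beside the control counts. If deleted CD44-high cells accumulate, consider altered differentiation or homeostatic expansion. If undeleted cells take over the compartment, report escapee outgrowth and conclude that factor-deficient cells fail to persist or compete.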